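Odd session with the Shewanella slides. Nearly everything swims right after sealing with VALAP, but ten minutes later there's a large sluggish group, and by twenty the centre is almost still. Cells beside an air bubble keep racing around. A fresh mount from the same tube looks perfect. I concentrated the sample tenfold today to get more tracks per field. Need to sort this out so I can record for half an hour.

This is almost certainly oxygen depletion. Ten times as many cells exhaust the sealed mount much faster, while the bubble keeps its neighbours supplied.

1. Return to your original density or lower, and collect more tracks by imaging more fields or using lower magnification.
2. If you need the density, use a gas-permeable polymer coverslip or thin PDMS lid, with its outer face open to air. A hanging drop in a humid chamber also works, though it drifts more.
3. If the mount must stay sealed and anaerobic swimming suits your question, try 10 to 20 mM fumarate with lactate, expecting speeds to differ.

To confirm, lift the coverslip on a stalled slide, which should revive swimming within a minute or so. Then check that speeds at the centre of your new mount hold steady at 0, 15 and 30 minutes.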